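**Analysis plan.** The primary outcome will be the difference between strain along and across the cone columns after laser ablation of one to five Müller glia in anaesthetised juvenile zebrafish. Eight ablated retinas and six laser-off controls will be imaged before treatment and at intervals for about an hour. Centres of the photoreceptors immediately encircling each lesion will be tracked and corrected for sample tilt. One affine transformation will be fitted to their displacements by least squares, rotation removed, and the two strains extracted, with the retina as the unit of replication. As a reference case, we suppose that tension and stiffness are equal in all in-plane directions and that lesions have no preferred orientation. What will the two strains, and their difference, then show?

Affine strain fitting is designed for material that deforms uniformly across the measured region. Tissue around a lesion does not do so, because displacement is greatest at the edge and decays outward. The question is whether that unevenness matters for the particular points being tracked.

In a sheet with isotropic tension and stiffness, releasing a circular patch moves every point on a surrounding ring outward by the same amount. That is exactly a uniform enlargement of the ring, which an affine transformation captures. Even an elliptical hole in a linear elastic sheet has a boundary that deforms affinely. Mixing near and distant cells would dilute the estimate, but the plan uses only the immediately encircling cells. The fitted strains thus describe the opening of the lesion, and should not be read as local strains in the surrounding tissue.

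The retina also consists of discrete cells, and a lesion of one to five glia will have an irregular outline. Individual cells will depart from the fit, and an elongated lesion will open proportionally more across its short axis. This could give a sizeable difference in one retina. To bias the group mean, however, such irregularities would have to align consistently with the columns. With isotropic mechanics and no preferred lesion orientation, they should mainly add scatter. Tilt could mimic directional strain, but it is corrected, and the controls show the remaining drift and tracking error.

In the reference case, both strains should be positive and approximately equal on average, rising as the ring expands and then levelling off. Their difference should scatter around zero across the eight ablated retinas, while the six controls should show both strains and their difference near zero. The planned outcome therefore has the appropriate null, and a consistent nonzero difference would indicate a departure from the reference assumptions, such as directional tension or stiffness.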